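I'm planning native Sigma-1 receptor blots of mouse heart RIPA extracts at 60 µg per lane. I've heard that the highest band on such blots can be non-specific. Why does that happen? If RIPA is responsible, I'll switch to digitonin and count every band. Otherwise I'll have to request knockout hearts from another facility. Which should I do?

The cause is unknown. The top signal persists in knockout ARPE-19 RIPA lysate at heavy loads with sc-137075, despite a clean SDS-PAGE band, but its behavior in heart or milder detergents isn't established. Switching to digitonin therefore wouldn't justify counting everything.

Request the knockout hearts. Run their extract beside wild type on one native gel at 60 µg, avoiding saturation. Exclude regions that remain unchanged, and lower the load or change antibody if one only weakens. Calculate oligomer/(oligomer + protomer) from the regions that disappear, however high they run.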